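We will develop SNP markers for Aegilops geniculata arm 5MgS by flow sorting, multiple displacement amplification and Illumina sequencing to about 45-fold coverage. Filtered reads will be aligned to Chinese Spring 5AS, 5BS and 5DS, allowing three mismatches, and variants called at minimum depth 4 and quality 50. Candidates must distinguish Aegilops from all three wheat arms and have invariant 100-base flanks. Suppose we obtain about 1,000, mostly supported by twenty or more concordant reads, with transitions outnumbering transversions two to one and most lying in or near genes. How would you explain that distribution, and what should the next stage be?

Both features need weighing against the possibility of false calls. Multiple displacement amplification gives uneven coverage, but its polymerase proofreads, and an error in one of many starting chromosome copies should rarely dominate a site. Random sequencing errors will not produce twenty concordant reads either, and would tend towards one transition per two transversions, the reverse of your ratio. A few calls near the minimum depth may be wrong, but that cannot account for most of the set.

Misalignment to wheat paralogues is more credible, because it can give concordant reads. However, allowing only three mismatches and demanding invariant flanks and a difference from all three wheat arms should remove much of it. I would expect some failed markers from this, without it shaping the overall distribution.

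The pattern is what real divergence should look like after your filters. Transitions arise more readily, especially through deamination of methylated cytosine, which is abundant in these genomes. The concentration around genes mainly reflects where you can find SNPs: genic sequence is conserved enough to align across Aegilops and all three wheat genomes, while intergenic DNA is largely repetitive or too diverged. It does not mean that genes mutate faster.

Go on to assay development. Convert roughly 50 to 100 well-supported candidates, spread along the arm by their wheat positions, into KASP assays. Test them on unamplified DNA from Ae. geniculata, Chinese Spring, your recipient wheats and a line carrying 5MgS, including a 5Ug addition line if available to confirm chromosome specificity. I would expect most to validate, and those can then be used to map and track introgressions.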